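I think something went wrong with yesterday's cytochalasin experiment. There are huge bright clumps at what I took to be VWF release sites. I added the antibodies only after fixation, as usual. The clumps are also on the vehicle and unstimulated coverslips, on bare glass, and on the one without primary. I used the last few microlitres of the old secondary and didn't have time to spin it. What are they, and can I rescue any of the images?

They are almost certainly aggregates of the secondary antibody. Clumps without primary and on bare glass cannot be VWF staining, and their presence in the vehicle control clears the cytochalasin. Aggregates collect at the bottom of an old tube, so the last unspun microlitres are the worst. Precipitate in the blocking solution is a distant second possibility. If fresh secondary still gives clumps on a blank, blocked coverslip, remake and filter your buffers.

You may be able to rescue the images if the clumps are sparse. Use the no-primary coverslip to define their size and brightness, then mask them with one rule across all conditions, ideally blinded. Include a margin for the halo and count sites per unmasked cell area. If you have z-stacks, check the individual planes, since aggregates often sit above the cells. Be careful with size cutoffs, because cytochalasin can change the size of real release sites, and you could filter out your effect.

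As a check, the masked no-primary images should give almost no spots, and stimulated vehicle cells should clearly exceed unstimulated ones. If that fails, or clumps cover many cells, treat the experiment as qualitative and repeat it. Saturated regions cannot be recovered.

If you still have the coverslips, reimaging cleaner fields is your best option. Set the exposure for the real sites and choose fields using the nuclear or transmitted light channel. Extra washing rarely shifts aggregates, but you could unmount one and try a fresh secondary in a different colour, which may find enough free sites on the primary.

For the repeat, spin fresh secondary at about 15,000 g for 10 minutes at 4 °C, pipette from the top and use your usual dilution, typically 1:500 to 1:1,000. Keep the coverslips wet throughout and include the no-primary control again. Start the spin during the primary incubation so it costs you no time.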